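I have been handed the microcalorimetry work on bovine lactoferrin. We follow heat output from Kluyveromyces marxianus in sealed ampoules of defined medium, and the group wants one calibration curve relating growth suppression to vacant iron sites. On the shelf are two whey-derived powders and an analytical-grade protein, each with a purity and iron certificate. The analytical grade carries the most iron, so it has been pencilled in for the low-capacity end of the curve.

As planned, iron and supplier would change together, and I could not tell which had moved the heat curve. Products also differ in their fragments, some of which appear much more antifungal than the parent. Largely intact protein can remain around 16-fold weaker than fragment-rich powder even when stripped to a lower saturation. Measuring growth as heat will not remove that difference.

My first job is therefore to see what each bottle contains. I will run SDS-PAGE at 2 and 100 μg per lane, because a light lane can hide minor species. I will look for extra material around 15, 20–30 and 50–60 kDa and check it by MALDI-TOF. The analytical label does not guarantee intact protein.

Then each product needs its own iron series. One portion stays as supplied. One is dialysed for a day against pH 3 citrate and a day against water. One receives ferric nitrilotriacetate at two irons per molecule and is then dialysed. That makes nine preparations.

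Dialysis changes volumes, so I will assay protein again. With iron from ICP-MS, percent saturation is 100 × mol iron / (2 × mol lactoferrin).

I will run twofold dilutions from 1,024 μg/ml, keeping medium, inoculum and heat threshold constant, with broth MICs for all nine alongside. I will not interpret a single dilution step.

Comparisons within a bottle will give the iron effect, and comparisons among depleted portions will give the source effect. If those depleted portions disagree widely, one calibration cannot serve.

A powder may stay active after dialysis yet fail after loading. Neither outcome rules out fragments, since the bag may retain them and iron-loaded protein resists the proteolysis that releases peptides. Still, the evidence for fragments is correlational and comes from few products. Before naming them as the cause, I will test size fractions or a controlled digest of intact protein.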